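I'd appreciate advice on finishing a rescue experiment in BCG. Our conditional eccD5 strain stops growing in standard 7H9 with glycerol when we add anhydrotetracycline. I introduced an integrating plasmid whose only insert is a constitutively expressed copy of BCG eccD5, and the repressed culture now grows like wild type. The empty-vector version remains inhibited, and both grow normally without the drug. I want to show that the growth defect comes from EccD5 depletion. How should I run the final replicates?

The usual approach is to compare growth in standard 7H9, and its flaw appears when the rescuing gene encodes a porin such as MspA. The broth's copper and zinc can then each inhibit the conditional strain, even unrepressed, so both have to be omitted. Your plasmid simply restores EccD5 and introduces no porin, so that concern does not apply. Stay with your present broth.

Grow independent cultures of wild type, the complemented strain and the empty-vector strain, each with and without repression, keeping antibiotics matched. Give the repressed cultures three days in 100 ng/mL anhydrotetracycline, then wash everything and start at OD600 0.01. Maintain the drug in the repressed cultures, topping it up weekly, and follow growth until the controls plateau.

Use an immunoblot to verify that EccD5 disappears from the repressed empty-vector cells and is present in the complemented ones. If the complemented strain again tracks wild type while the empty-vector strain stalls, report that EccD5 depletion causes the defect.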